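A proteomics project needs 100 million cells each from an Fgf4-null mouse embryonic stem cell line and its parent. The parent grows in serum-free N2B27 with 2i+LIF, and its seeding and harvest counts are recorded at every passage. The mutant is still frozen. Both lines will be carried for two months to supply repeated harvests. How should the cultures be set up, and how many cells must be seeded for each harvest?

Begin with how a harvest count arises. Cells with doubling time T, grown for a time t, expand by F = 2^(t/T). Since F is cells harvested divided by cells seeded, each passage gives T = t × ln(2)/ln(F).

A 1:S split followed by regrowth multiplies density by F/S, so the culture dwindles whenever S exceeds F. If all cells are replated, k passages multiply their number by F^k. Obtaining N cells therefore requires seeding at least N/F^k.

Borrowing the parent's F seems reasonable, because 2i already inhibits MEK downstream of FGF4. However, Fgf4-null cells can proliferate severely more slowly during long-term serum-free culture in 2i+LIF, for unknown reasons. Any error is raised to the power k. If F were half the assumed value, three passages would deliver one eighth of the planned material. The medium must therefore be settled before the arithmetic.

1. From thawing, maintain the mutant on fibronectin in 2i+LIF plus 10% fetal bovine serum, keeping 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. The parental stock can stay serum-free.
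2. Measure the mutant's own F, since serum may not fully restore growth, and split no more thinly than 1:F.
3. Seed at least 100 million divided by F^k, using recent counts.
4. Remove serum at least one day before harvest, because its signals can obscure the cells' own. Give the parental comparison culture the same serum history.
5. Add up ln(F)/ln(2) across passages and plot these cumulative doublings against time for both lines. Flattening means that F needs updating.

The slowdown is a practical observation from one laboratory and one parental background, without reported growth curves. Sister cultures with and without serum will show its size and onset in your line.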